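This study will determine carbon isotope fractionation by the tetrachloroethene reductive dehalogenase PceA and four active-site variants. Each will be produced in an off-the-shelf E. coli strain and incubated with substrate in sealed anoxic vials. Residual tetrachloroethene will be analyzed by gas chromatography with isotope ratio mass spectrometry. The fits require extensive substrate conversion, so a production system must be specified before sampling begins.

We will express from trc in DH5α, because conventional T7 expression in BL21(DE3) may yield too little cofactor-loaded enzyme for adequate conversion. Cells will also carry the B12 uptake genes btuCEDFB on high-copy pRSFDuet, which can approximately double loading and activity despite the absence of T7 polymerase. Because support comes from few enzymes, a wild-type pilot will compare both hosts with matched plasmids, and the helper against empty vector. Product formed per amount of cells will determine the final system, regardless of protein yield.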